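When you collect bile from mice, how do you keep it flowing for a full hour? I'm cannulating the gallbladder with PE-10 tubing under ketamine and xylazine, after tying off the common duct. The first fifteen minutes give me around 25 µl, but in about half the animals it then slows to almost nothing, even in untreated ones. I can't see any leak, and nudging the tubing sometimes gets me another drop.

Most likely the gallbladder is collapsing over the cannula tip, or its neck is kinking. Your starting flow is normal, and getting a drop after nudging points to a positional blockage. I'd work through these in order:

- The tip may be against the wall. Cut it square or barely bevelled, heat-flare it slightly, and insert it only 2 to 3 mm through the fundus. Tie behind the flare, well clear of the cystic duct.
- The tubing may be pulling or twisting as the liver settles. Line it up with the gallbladder's natural axis, support it on moist gauze and tape it with some slack. Recheck flow after releasing the retractors, then cover the abdomen.
- A small clot or air lock may be adding resistance. Keep blood out of the incision, use only 10 to 15 cm of tubing, and put the outlet slightly below the mouse. A large drop can siphon the wall onto the tip.
- The mouse may be cold or poorly perfused. Hold rectal temperature at 37 °C and give about 0.5 ml of warm saline subcutaneously at the start. Repeated xylazine depresses the circulation, so top up with ketamine alone or use isoflurane, as your protocol allows.

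When it next slows, look under the microscope before touching anything. A swollen duct above the ligature means bile is being made but cannot get out. If the gallbladder is also full, suspect the tubing, and if it is flat, suspect the neck or tip position. Slack ducts suggest temperature or circulation.

Collect into preweighed tubes every 10 to 15 minutes to catch stalls early. A gentle decline is expected as the bile salt pool drains, but it shouldn't approach zero within an hour. If stalls persist, cannulate the common duct directly with stretched PE-10 and tie off the cystic duct.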